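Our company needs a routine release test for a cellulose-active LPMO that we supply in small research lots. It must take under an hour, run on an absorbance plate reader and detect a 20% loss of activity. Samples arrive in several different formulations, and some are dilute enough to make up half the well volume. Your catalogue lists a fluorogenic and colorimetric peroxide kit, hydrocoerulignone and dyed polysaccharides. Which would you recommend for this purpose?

I would use hydrocoerulignone, with every sample exchanged into one buffer first. The assay takes minutes, but at half the well volume, formulation alone could shift the rate by more than 20%. Citrate, histidine, EDTA and concentrated phosphate inhibit it, and reducing agents suppress the color.

Spin desalt into 50 mM MES at pH 6, then measure the recovered protein. Start with 0.5 mM fresh hydrocoerulignone and 100 µM peroxide at 30 °C, and follow 469 nm for five minutes. Run triplicates at two enzyme concentrations, with enzyme-free blanks, and report specific activity against frozen single-use aliquots of a reference lot. If desalting loses too much protein, prepare the reference and blank in each formulation instead.

Before setting a release limit, confirm over several days that the reference diluted to 80% reliably separates from full strength. Aim for a CV below 5%, including the protein measurement, and spike reference into each desalted formulation to check recovery.

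This test reports on the copper site, so it can miss a lost binding module. Validate it once against cellulose digestion using stressed samples, and add SDS-PAGE if your enzyme has such a module.

Dyed polysaccharides are better for demonstrating cleavage, provided your enzyme accepts them, but are usually too slow and variable here. The peroxide kit measures a side reaction that free copper can mimic.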